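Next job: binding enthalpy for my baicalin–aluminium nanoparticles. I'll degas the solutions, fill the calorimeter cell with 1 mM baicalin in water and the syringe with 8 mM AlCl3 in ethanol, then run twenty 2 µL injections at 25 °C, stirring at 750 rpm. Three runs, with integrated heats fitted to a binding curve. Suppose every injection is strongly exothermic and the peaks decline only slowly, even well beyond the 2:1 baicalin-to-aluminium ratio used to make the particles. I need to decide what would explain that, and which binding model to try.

Let's put rough sizes on what each injection delivers. We add 16 nmol of aluminium, so a generous binding enthalpy of 50 kJ/mol gives about 0.8 mJ. Could diluting the salt rival that? Yes, with hydration and hydrolysis included, but even 300 kJ/mol gives only about 5 mJ.

We also add 2 µL of ethanol, or 34 µmol. Mixing ethanol into water releases roughly 10 kJ/mol, giving about 340 mJ. That is hundreds of times the binding heat and may exceed the instrument's range.

Now we ask what runs out. Assuming a 200 µL cell, we have 200 nmol of baicalin and reach 2:1 around injection six, after which tight binding at that ratio should fade. Ethanol instead accumulates to roughly 18% by volume, so its mixing heat declines gradually, just as described.

We are therefore seeing ethanol mixing with water, and no binding model is appropriate. Injecting plain ethanol into water should give nearly the same peaks, but subtracting such a large blank won't reliably recover binding. We need identical solvent and pH on both sides, for example dilute acidic aqueous buffer, plus an aluminium-into-buffer blank. If a saturating signal remains, we can try one set of sites, calling the enthalpy apparent because it includes proton exchange and particle assembly.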